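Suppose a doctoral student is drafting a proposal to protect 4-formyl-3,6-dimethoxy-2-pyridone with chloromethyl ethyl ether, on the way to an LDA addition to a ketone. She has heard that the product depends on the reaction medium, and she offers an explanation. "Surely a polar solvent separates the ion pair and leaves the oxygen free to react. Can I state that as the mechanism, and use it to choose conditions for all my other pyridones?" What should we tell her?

We tell her no on both counts, although she can state the selectivity outright. This aldehyde reacts only at nitrogen with silver carbonate in benzene. With just diisopropylethylamine, nitrogen still dominates in benzene and dichloromethane, so she shouldn't blame silver itself. In DMF, oxygen wins about four to one. And the choice matters, because the N-protected quinoline derivative fails in the ketone addition where the O-isomer succeeds.

Her ion pairs are a reasonable hypothesis, but product ratios don't establish a mechanism. She can write, "The solvent reverses the preference, although how it does so is unresolved." Nor can she promise oxygen for every ring, since a related quinolone may react at nitrogen even in DMF. For similar pyridones, she should begin with DMF and look for the O-ether carbon near 91 ppm.

Her own synthesis needs no mechanism. She should use DMF at 0.3 molar without silver, add two equivalents of amine and then three of the carcinogenic chloromethyl ether in the hood, and stir for three hours at room temperature. Then she isolates the O-ether on silica and carries it forward.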